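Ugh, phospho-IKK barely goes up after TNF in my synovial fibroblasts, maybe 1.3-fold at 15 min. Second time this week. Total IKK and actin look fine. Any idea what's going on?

You're probably catching it on the way down. IKK phosphorylation after TNF often peaks at 5 to 10 minutes and can fade considerably by 15. Try 0, 2, 5, 10, 15 and 30 minutes with 10 to 20 ng/mL TNF.

First, though, probe your existing lysates for total IκBα. If it's mostly gone at 15 minutes, the TNF worked and the trouble is timing or detection. In that case, also protect the phosphate, since normal total IKK and actin won't reveal its loss. Rinse with ice-cold PBS and lyse immediately with fresh phosphatase inhibitors, or straight into hot SDS sample buffer. Phospho-IKK antibodies tend to be weak, so incubate overnight in BSA and check that your band lines up with total IKK at about 85 to 87 kDa.

If IκBα hasn't budged, suspect the TNF. Use a fresh aliquot stored with carrier protein, and test it alongside on HeLa cells if you have them.

If the untreated lane already has a strong phospho band, a high baseline may be squeezing your fold change. Rest the cells overnight in 0.5% serum and add TNF without changing the medium.

Should phospho-IKK stay stubborn, IκBα loss plus p65 nuclear translocation at 30 minutes is good evidence of pathway activation.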